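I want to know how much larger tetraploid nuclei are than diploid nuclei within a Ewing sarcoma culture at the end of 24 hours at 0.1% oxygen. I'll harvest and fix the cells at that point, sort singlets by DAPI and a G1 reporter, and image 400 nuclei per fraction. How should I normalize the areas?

Best answer: People will worry about G2/M diploids entering the tetraploid gate, but your reporter separates them.

Your natural reference has itself been treated, and living material can keep responding after a treatment stops. Diploids sorted after severe hypoxia can develop enlarged nuclei over later passages in normal oxygen, possibly through failed divisions. Anyone expanding them therefore needs never-exposed, passage-matched diploids and a fresh check at the time of use.

That drift requires living cells and further growth. Yours are fixed as the exposure ends, so their ploidy cannot change between sorting and imaging. Use the diploid fraction from the same culture, which is exactly the comparison you want. Mount and image both fractions alike, divide each area by the diploid median, and report the tetraploids' median ratio.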